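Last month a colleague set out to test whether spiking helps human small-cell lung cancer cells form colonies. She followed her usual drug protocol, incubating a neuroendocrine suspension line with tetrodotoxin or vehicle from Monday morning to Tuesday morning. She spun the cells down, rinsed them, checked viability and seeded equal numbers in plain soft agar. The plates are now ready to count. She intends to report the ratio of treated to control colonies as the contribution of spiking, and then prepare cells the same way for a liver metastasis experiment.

That ratio cannot show whether spiking is needed, because the colonies grew without any blocker. It may even point the wrong way. Cells silenced for a day can compensate, much as neurons do, and overshoot when released. Her treated plates should be read as a possible stimulation condition, and normal viability would not rule this out.

The essential repair is an arm with 1 µM tetrodotoxin in the agar and in every feed until counting. She should run it beside vehicle and her original treatment, and repeat all three in non-excitable cells. If spiking supports growth, she should expect fewer colonies with continuous exposure, more after rinsing, and no change in the non-excitable cells.

Parallel cultures should be lysed before exposure, during it and at several times after rinsing, then probed for the activity marker phospho-CREB. Calcium imaging or patch clamp would strengthen the check, since the overshoot in firing has so far been inferred indirectly. No waiting period is known to remove it.

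The mouse work also needs lasting inhibition, and tetrodotoxin is too toxic to provide it. She should introduce the chloride channel PSAM4-GlyR together with luciferase, then verify that the ligand uPSEM817 silences this line, as the effect depends on its chloride gradient. Cells with and without the channel should each be tested with ligand and with vehicle. For outgrowth, the schedule is 0.3 mg/kg intraperitoneally, five days a week, from day three after intrasplenic injection. For seeding, inhibition must begin at injection. If withdrawing the ligand in culture causes an overshoot, she should shorten the breaks between doses. Support for this regimen is limited and comes from mouse cells, so she needs a pilot before choosing group sizes.

A claim that spiking promotes growth will be justified if confirmed, sustained inhibition reduces growth and leaves the specificity controls unchanged.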